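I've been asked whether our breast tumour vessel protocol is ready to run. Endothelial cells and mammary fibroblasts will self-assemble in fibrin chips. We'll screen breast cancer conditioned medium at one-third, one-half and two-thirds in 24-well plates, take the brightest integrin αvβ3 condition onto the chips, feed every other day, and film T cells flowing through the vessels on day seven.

This screen rewards the biggest push without asking whether the finished assembly works. Assemblies tend to need their parts in balance, so function can fall while the input is still rising. In yeast engineered to destroy a protein on cue, a great excess of the receptor responsible can leave more target behind, possibly because it binds target and disposal machinery separately.

Our plates will probably favour two-thirds, and have no lumens to reveal the cost. With colorectal medium, half or more boosts the marker but deforms networks until flow is unreliable. For breast medium that's only my suspicion, but we could mistake inaccessible vessels for poor T cell recruitment.

I'll ask for the dose to be chosen on chips first. We'll try one-third and one-sixth from 48 hours, beside matched cell-free medium. Supplemental VEGF and FGF come out at 24 hours, with a duplicate set keeping them. I'll sign off on a condition whose vessels turn tortuous and consistently carry 70 kDa dextran across on day seven.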